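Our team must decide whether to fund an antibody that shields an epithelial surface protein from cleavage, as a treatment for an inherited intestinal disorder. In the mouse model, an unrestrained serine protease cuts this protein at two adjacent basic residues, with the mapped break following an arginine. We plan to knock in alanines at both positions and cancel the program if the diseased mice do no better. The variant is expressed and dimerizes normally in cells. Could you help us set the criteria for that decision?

Change the allele before setting criteria, or you could cancel a good program. A double alanine protein can look normal in cells yet leave mice nearly as ill as a knockout, concealing any benefit. Substitute glutamine for the mapped arginine alone, and touch its neighbor only if substantial cutting survives in tissue. That default has a narrow basis, just one protein, so require the following.

1. Establish that the allele is usable. Compare otherwise healthy homozygotes with wild types, substrate knockouts and protease knockouts for lifespan, histology and gut permeability. Reject it if it tracks the substrate knockout. If it tracks the protease knockout, complete shielding might itself be harmful.
2. Confirm on tissue blots that it brings the ratio of cut to intact protein in diseased mice most of the way back to normal.
3. Look for improvement before the allele's own defects begin. Improvement supports funding.
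4. If none appears, check that the substrate is still abundant, and delete the protease in those mice. Recovery with no further reduction in cleavage favors pursuing the protease's other actions.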